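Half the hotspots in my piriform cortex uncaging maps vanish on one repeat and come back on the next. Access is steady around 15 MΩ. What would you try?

My first bet is that you're driving the presynaptic cells right at threshold, so they fire on some passes and miss on others. Pick five flickering sites and a couple of blank ones, and flash each 10 to 20 times, about 10 seconds apart, at your usual power and then at 1.5 times that. The pattern should separate these causes, listed likeliest first.

1. Marginal spiking gives responses that become earlier and more reliable with more light. Raise the power or pulse duration until cell-attached recordings show one or two spikes on nearly every flash near the soma. Check both semilunar and pyramidal cells, since their excitability differs.

2. Spontaneous EPSCs produce false hotspots with scattered latencies, and they also turn up at blank sites. Run your detection on an equally long prestimulus window or a shuttered map, and keep only sites that beat that rate across repeats.

3. Recurrent firing, which piriform is prone to, gives late, variable barrages that spread with more light, often at many sites in the same pass. Reduce the power, use 4 mM calcium and 4 mM magnesium with 5 to 10 µM CPP, and leave inhibition intact.

4. Uneven stimulation tends to make whole maps or stretches of a scan weak together, including the direct responses. Check pulse energy with a photodiode, keep the bath level steady, and let the cage equilibrate for ten minutes. Keep successive flashes far apart and rest a minute or two between maps.

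5. Release failures at weak connections persist even when presynaptic spiking is reliable, with successes at a consistent latency. The higher calcium helps, but you'll mostly need to average.

If some flicker remains, collect four or five maps and report mean baseline-subtracted charge, including failures, alongside response probability. Piriform's recurrent connections are sparse and weak, so one hotspot may be a single presynaptic cell, and pooling by layer or distance will be much more stable.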